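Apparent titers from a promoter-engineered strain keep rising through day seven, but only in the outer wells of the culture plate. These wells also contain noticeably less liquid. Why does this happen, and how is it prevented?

The outer wells are evaporating, which concentrates the product and inflates the titer. They are more exposed to dry, moving air than the inner wells, and the loss adds up over a week. A well that loses 30% of its volume reads about 43% high without making any more product.

To prevent it:

1. Fill the perimeter wells with sterile water or medium and grow cultures only in the interior.
2. Use a clamped, low-evaporation sandwich cover. Breathable film alone still loses water, while airtight seals starve cultures of oxygen.
3. Keep the incubator at about 80% humidity, or use a vented box with wet towels, away from the fan.
4. Use larger cultures, such as 2 to 3 mL in 24-well deep plates, so losses matter less.
5. Randomize strain positions and include the parent on every plate, so location can't pass for a promoter effect.

For the existing data, multiply each titer by the remaining volume divided by the starting volume, allowing for any samples removed. If the rise disappears, evaporation explains it. The correction is approximate because drying also changes growth, so rely on the inner wells and confirm any improvement in flasks.

You can test the new setup by shaking a plate of dye solution for seven days and comparing equal aliquots from edge and center wells.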